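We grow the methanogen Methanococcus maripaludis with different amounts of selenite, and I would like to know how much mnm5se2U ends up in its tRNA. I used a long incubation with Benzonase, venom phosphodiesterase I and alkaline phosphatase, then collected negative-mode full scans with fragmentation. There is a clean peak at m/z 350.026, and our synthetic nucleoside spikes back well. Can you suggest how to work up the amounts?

Such digests can contain part of their mnm5se2U as an unidentified compound 154 Da heavier, even once the dinucleotide is nearly gone. Your spike bypasses cleavage and cannot expose this. Alongside 350.026, extract 504.0 ± 0.2 and the dinucleotide at 656.051 across all retention times. Require selenium's isotope pattern, modified-base fragments and a clean enzyme-only blank. Divide each area by that form's response factor and add the results. If the extra peaks are sizable and lack standards, report free nucleoside as a minimum. Evidence remains thin, so check whether totals hold across digestion times.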